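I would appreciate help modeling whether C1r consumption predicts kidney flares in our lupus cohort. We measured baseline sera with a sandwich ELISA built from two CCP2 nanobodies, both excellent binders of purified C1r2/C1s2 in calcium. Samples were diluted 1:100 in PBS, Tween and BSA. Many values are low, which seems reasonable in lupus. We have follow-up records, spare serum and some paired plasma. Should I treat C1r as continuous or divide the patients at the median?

Your diluent contains no chelator, and that could explain the low values without any consumption. Circulating C1r is largely bound up in calcium-dependent C1, where your nanobodies probably cannot reach it. Their performance on tetramer tells you nothing about access with C1q present. Nor can you assume that 1:100 in PBS separates the complex, however persuasive the equilibrium arithmetic. Remeasure before fitting anything.

First, supplement calcium-free PBS, 0.05% Tween-20 and 0.5% BSA with EDTA to 5 mM, which takes 1 mL of 0.5 M stock per 100 mL. This change matters more than any modeling choice.

Next, take fresh aliquots to 1:100 in that solution and make a series from there, keeping the points that land on the curve. Put your C1r calibrator in the identical solution. If it is tetramer, C1r mass equals tetramer mass times 0.52. Capture at 37 °C for two hours, then wash and develop. On the pilot plate, compare loading straight away against holding the dilutions for one hour at 4 °C, as it is unsettled whether waiting helps.

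The masking explanation is an inference from sparse evidence, and accurate quantification is not guaranteed, so validate before spending the cohort. Assay a healthy serum and purified C1r in both old and new diluents. Unmasking should lift only the serum. Raising the EDTA further should change nothing, and your paired plasma, if collected in EDTA, should match treated serum. Purified C1s and C1r-depleted serum should give essentially blank wells, which guards against cross-reaction. Each patient's dilutions should also yield the same corrected concentration. Do not settle for spike recovery, since added C1r can be visible while the patient's own is not.

Once those checks pass, rerun everyone and model the new values as continuous, because a median split discards information. Save untreated aliquots for any C1 activity measurements, which EDTA would ruin.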